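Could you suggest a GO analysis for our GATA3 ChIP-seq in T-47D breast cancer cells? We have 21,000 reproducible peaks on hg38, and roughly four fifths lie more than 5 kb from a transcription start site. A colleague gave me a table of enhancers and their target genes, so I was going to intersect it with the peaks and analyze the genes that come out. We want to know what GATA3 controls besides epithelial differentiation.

That intersection would silently discard every peak the table does not cover. Such tables miss many real connections, so you would lose sensitivity and might do no better than with proximity alone. Build an assignment that leaves no peak out.

First, give peaks within 5 kb of a start site to the closest gene.

Next, check your colleague's table. Ideally it pools DNase sites and CAGE enhancers across cell types, with promoter windows trimmed away, and lists every target supported by direct ChIA-PET contact, CAGE correlation or DNase correlation. If the enhancers were padded to 1 kb, recover their original coordinates, because padding tends to worsen enrichment results. Give overlapping peaks all the listed targets, which recovers genes lying beyond an enhancer's immediate neighbors.

Then make the decisive addition: assign each leftover peak to the gene with the closest start site. Confirm that all 21,000 now have a gene.

Finally, run Poly-Enrich to account for unequal assigned sequence lengths, and report terms at FDR < 0.05. Treat individual peak-gene pairs as tentative.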